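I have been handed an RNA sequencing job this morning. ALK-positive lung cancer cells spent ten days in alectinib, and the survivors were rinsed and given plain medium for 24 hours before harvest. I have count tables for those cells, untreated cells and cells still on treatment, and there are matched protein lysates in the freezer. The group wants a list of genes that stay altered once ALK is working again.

First I need to know whether ALK was working at harvest, because it can stay suppressed after a day in plain medium. My lasting changes could simply reflect continuing inhibition. I will have all three lysates blotted for phosphorylated and total ALK, then use the phospho/total ratios to calculate recovery as (rinsed − treated)/(untreated − treated). Phospho-ERK won't do, since other receptors can restore it. If recovery is near zero, I will label the genes "altered 24 hours after drug removal" and request later harvests with matching blots.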